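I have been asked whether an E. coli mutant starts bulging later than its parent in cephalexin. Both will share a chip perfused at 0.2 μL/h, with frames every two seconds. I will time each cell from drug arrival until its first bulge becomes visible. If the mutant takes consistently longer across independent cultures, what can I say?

There is a fragile attachment under force here, and displaced material can be mistaken for a biological result. Cancer cells can tear a gelatin coating, probably by pulling on it, leaving gaps that resemble digestion. Similarly, flow can pull off bulges, which then persist without growing and probably inflate survival times. For rupture timing, I would need a flow-only control and a separate tally of detachments.

My clock, though, stops when the bulge appears. It may well come off afterwards, but that cannot change a time already recorded. I will compare onset times as planned, and could conclude that the mutant begins bulging later under these conditions.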